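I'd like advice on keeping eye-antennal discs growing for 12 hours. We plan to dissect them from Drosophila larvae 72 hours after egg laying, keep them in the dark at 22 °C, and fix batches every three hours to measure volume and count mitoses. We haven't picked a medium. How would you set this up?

Light damage is the usual fear in disc time courses, but yours stay dark until fixation.

I would think instead about the half day without a larva. Excised organs lose the body's waste handling, so compounds that suppress division may remain around them. Adenosine is one that larvae normally degrade, and it probably holds back young wing discs in culture. If your discs respond similarly, the later batches will be too small and have too few mitoses, suggesting a developmental slowdown that isn't there.

Try Grace's medium with 5% serum and 20 nM 20-hydroxyecdysone, plus adenosine deaminase at 8.3 ng/ml. For 50 ml, use 41.5 µl of a fresh 10 µg/ml dilution. This is borrowed from qualitative experience with wing discs, where methoprene reportedly added nothing, so check it in your tissue. Split siblings between enzyme and vehicle at dissection, and compare the nine- and twelve-hour batches. A benefit should appear as continued enlargement and more late mitoses. If none appears, move on to oxygen supply and insulin signalling.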